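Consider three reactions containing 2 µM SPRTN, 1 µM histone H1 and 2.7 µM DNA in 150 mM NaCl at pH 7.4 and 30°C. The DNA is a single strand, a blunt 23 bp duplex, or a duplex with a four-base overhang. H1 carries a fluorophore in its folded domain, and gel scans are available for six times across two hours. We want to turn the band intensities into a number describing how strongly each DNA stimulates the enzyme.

A cut lowers a band's fluorescence only if it moves the dye out of that band.

Let U, S and D be the fractions of H1 that are uncut, slightly shortened and deeply cut, so U + S + D = 1. Slightly shortened H1 lacks about 2 kDa at its C-terminus and can comigrate with uncut protein. With the present label, the main band therefore reports U + S = 1 − D.

Short blunt duplexes generate mainly S. Thus D stays small, and the signal stays near one despite real activation.

Now place the only dye on a cysteine at the C-terminal tip. Both kinds of cut remove it, so the main band reports U alone. To see the released peptide too, eliminate free dye, retain the front on a Tris-Tricine gel, and scan before staining. Any product accumulating beyond controls without DNA or enzyme establishes activation.

Normalize the main band to time zero and fit F(t) = P + (1 − P)exp(−kt), with plateau P and rate constant k. Differentiating at zero gives an initial loss rate of k(1 − P). Rank the DNAs by that number, reporting fragment sizes separately.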